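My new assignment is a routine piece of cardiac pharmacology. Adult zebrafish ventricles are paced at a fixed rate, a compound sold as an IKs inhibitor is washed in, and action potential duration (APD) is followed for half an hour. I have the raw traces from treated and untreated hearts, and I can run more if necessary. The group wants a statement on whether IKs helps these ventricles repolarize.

What would convince me? A large prolongation would not, because the label on the vial describes mammalian channels. JNJ303 can lengthen a zebrafish action potential as much as a real IKs blocker does while leaving the fish's Kv7.1/KCNE1 almost unblocked.

Two tests deserve most of my effort. One is whether phase 3, estimated as APD80 − APD25 in milliseconds, grows more in treated hearts than it drifts in untreated ones. APD25/APD80 should fall along with it. The other is whether the compound does more when the heart has to lean on IKs. For that I will give 10 µM E4031 for 30 minutes to remove IKr, keep it flowing, and measure the compound's effect from the new stable baseline.

I also want oocyte recordings of zebrafish Kv7.1, both alone and with KCNE1, since native channels may largely lack that subunit.

I will name IKs if everything agrees. If only early repolarization is delayed, I will write that another target is likely, noting that a few hearts could hide a small phase 3 effect.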